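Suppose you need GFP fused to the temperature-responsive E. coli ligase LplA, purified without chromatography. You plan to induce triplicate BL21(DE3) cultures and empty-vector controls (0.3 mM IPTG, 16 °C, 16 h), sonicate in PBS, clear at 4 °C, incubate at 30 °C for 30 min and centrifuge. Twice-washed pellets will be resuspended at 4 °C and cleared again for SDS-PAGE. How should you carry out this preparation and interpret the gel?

Suppose the final gel showed almost no fusion, although the empty-vector lanes were clean. Working backwards, the likeliest unseen loss would be during collection and washing. Material that condenses on warming and dissolves on cooling will also dissolve in a chilled rotor or cold wash, and an empty-vector sample has no product to lose. Even a few cold minutes could matter, but the loss is easily prevented by keeping these steps at 30 °C.

A second possibility is that warming produces irreversible aggregates that pass for condensates. This would require much of the fusion to denature at 30 °C, which is unlikely for GFP and an enzyme from an organism that grows at 37 °C. Moreover, the first cold spin removes existing inclusion bodies and the last removes anything that fails to redissolve. Aggregation could therefore lower the yield, but would not masquerade as recovered product.

The preparation should work as planned. Sonicate on ice in a small volume, since condensation depends on concentration, and clear at 4 °C. After warming, centrifuge at 30 °C and wash twice with small volumes of prewarmed PBS. Resuspend thoroughly in cold PBS, allow time to dissolve, and clear at 4 °C. Run equivalent proportions of the cleared lysate, warm supernatant, washes, final supernatant and residual pellet. Expect a dominant band near 65 kDa (38 kDa LplA plus 27 kDa GFP) in a green final supernatant, absent from the controls. That band represents reversibly precipitated, soluble fusion, while any left in the last pellet represents aggregated or incompletely dissolved protein.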